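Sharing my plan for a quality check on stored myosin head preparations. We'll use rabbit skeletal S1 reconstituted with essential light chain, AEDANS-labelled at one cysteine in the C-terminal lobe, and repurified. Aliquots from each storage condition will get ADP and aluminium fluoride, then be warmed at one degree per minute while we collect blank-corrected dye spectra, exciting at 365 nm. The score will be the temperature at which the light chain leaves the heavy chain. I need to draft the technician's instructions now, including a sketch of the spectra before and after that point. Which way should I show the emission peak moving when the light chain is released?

AEDANS emits further to the red in more polar surroundings, so the obvious sketch has the light chain leaving, the dye meeting water, and the peak moving to longer wavelength. That assumes the heavy chain shields the dye beforehand and that the light chain ends up more exposed afterward.

I'm not sure of the first assumption. The C-terminal lobe grips the heavy chain helix, but a dye attached to that lobe may already face solvent. Release could then produce almost no shift, or the freed lobe could tuck the dye into its vacated hydrophobic groove.

The second assumption worries me more, because you're driving release with heat. ADP and aluminium fluoride stabilize the motor domain, but they only postpone its irreversible unfolding and aggregation, and I'd expect light chain release to overlap with that. The dye would then be surrounded by newly exposed hydrophobic surfaces, on denatured heavy chain or on the light chain itself. That favours a blue shift, which could also arise with the light chain still trapped in aggregates. Repurification makes free dye a small concern, but subtracting a blank can't correct a real change in the dye's surroundings.

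My expectation is therefore a move toward shorter wavelengths, held with only moderate confidence, and I wouldn't let the technician use a red shift as the criterion. Before fixing the instructions, run one fresh preparation beside labelled light chain alone through the same ramp, which gives you the actual bound and free spectra at matched temperatures. Also spin samples taken below and above the transition, to see whether the label stays soluble as the heavy chain pellets. If it doesn't, call the score a denaturation temperature.

For today's draft, show the peak moving to the blue, mark the direction as provisional, and have the technician score the transition midpoint whichever way it goes.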